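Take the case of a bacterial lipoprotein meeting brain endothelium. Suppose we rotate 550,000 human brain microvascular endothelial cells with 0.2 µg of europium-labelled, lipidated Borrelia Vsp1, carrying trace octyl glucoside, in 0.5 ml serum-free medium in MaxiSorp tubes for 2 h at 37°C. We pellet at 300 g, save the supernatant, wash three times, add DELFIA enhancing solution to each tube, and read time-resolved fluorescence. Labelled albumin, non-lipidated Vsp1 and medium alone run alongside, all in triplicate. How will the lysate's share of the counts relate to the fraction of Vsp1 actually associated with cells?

The thing to follow here is the tube wall. MaxiSorp is made to adsorb protein, and you have no serum or blocking step to occupy it. Its capacity is roughly a few hundred nanograms per square centimetre, and rotation wets several square centimetres, so it could hold your entire 200 ng. Lipidated Vsp1 should adsorb readily once its detergent is diluted, and much of it will survive washing. The acidic enhancing solution then releases europium from wall-bound and cell-bound protein alike.

Your controls won't cancel this. Medium alone contains no label, while albumin and non-lipidated Vsp1 lack the acyl chains that can promote sticking to plastic as well as to membranes. A lipid-dependent signal could therefore appear without any cells. Even 10% adsorption would double the apparent binding if the cells really took up 10%, and that much adsorption is quite plausible.

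Losing cells during washing works in the opposite direction, but careful pelleting should lose only a modest share of the cell-bound signal, which is unlikely to offset the wall contribution.

I expect the lysate's share to overestimate the cell-associated fraction, possibly severalfold, because it measures cells plus tube. Incubate in blocked or low-binding tubes, move the resuspended cells to a fresh tube before the final spin and enhancement, and count the emptied original separately. Include the supernatant and washes in the total. Also run lipidated Vsp1 without cells, treating that as a diagnostic rather than an exact subtraction, since cells compete with the wall for protein.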